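Dear colleague,

Can a cell pass every identity test and still be something else? In mouse colon, certain macrophages satisfy the usual surface-marker rule for dendritic cells and swell their count. Rejecting everything bearing the macrophage marker CD14 overcorrects, since some real dendritic cells carry it. Rules that work in one tissue can admit strangers in another.

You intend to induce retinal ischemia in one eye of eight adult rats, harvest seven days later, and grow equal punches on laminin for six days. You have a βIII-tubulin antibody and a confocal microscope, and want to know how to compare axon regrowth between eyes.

Your antibody would likewise define a population in unfamiliar territory, where anything else it recognises inflates the total. Your macrophages are Müller cells and astrocytes. More of them migrate out after ischemia, and some express βIII-tubulin, so labelled area would flatter the injured eye even if its axons grew no better.

Add a stain for the glial protein GFAP. You can overcorrect too, though through physical overlap: axons often travel along glia, so erasing every GFAP-positive pixel erases axons. Separate the two in confocal sections instead. Then, without knowing which eye you are scoring, count the continuous, tubulin-positive, GFAP-negative fibres crossing a line 200 µm from the edge. Average five to eight punches per retina and compare within each rat.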